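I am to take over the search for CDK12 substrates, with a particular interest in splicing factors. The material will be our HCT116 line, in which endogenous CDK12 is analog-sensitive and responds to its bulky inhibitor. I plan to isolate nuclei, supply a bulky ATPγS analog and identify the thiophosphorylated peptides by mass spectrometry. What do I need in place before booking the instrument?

My only evidence for this line is inhibition, which doesn't tell me how well it labels. In HCT116 nuclei, endogenous analog-sensitive (AS) CDK12 gives a short list that lacks even the RNA polymerase II C-terminal domain.

So my first job is to express additional Flag-CDK12-AS in the knock-in. That brings out the known substrate and roughly quadruples the candidates. I'll confirm higher expression by immunoblot, and cyclin K binding by Flag purification and mass spectrometry.

Then I'll label nuclei for two hours at 30°C with 100 µM 6-PhEt-ATP-γ-S in hypotonic buffer containing 2 mM MgCl₂ and 0.5 mM MnCl₂, digest 1 mg of protein and capture the thiophosphorylated peptides. Sites must appear in both biological replicates and in neither control: wild-type nuclei with analog, or overexpressing nuclei with ordinary ATP.

Much of the gain could still be off-target. I'll therefore run phosphoproteomics on inhibited cells without extra kinase, including THZ531 because CDK13 can compensate. I expect under half the sites to fall, leaving the others unresolved. Splicing factors that respond will go into assays with purified kinase.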